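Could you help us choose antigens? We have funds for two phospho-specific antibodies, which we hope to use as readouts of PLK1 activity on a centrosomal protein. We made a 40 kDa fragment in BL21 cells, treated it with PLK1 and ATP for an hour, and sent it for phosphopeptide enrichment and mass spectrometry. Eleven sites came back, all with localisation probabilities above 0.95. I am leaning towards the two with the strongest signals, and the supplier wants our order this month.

First run the same batch of fragment with ATP but without PLK1, at least three times, beside three fresh PLK1 reactions. Hold the order until you have that comparison. Protein from bacteria can give convincing phosphosites by itself, sometimes accounting for around half of those found. A strong, well-localised signal could therefore buy you an antibody against something PLK1 never touched. Some labs see little of this, and these controls will show where you stand.

Ask the facility to spike β-casein into every tube before digestion, process and search everything alike, and load the controls first. Insist on all the replicates, since a background site often shows in one run and vanishes in the next.

Request detection counts for each site and casein-normalised peak areas from every injection, including those lacking an identification. Choose antigens only from sites that consistently exceed the controls by more than the replicate spread.

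Confirm your two favourites by radiolabelling wild-type and alanine-substituted fragments, with fragment-only and PLK1-only tubes. You will still need to demonstrate PLK1 dependence in cells.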